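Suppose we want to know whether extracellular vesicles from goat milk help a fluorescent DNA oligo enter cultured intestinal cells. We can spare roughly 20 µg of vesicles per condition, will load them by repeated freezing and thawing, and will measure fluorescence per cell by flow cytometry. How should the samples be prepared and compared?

Ordinarily you would ultracentrifuge away free oligo, but that assumes the loaded material survives. In small HepG2 vesicle preps, one spin removes nearly all oligo signal on capture beads. For milk vesicles, this is a risk to check by comparing spun and unspun portions on beads.

Cell fluorescence combines background, uptake of free oligo and any contribution from vesicles. Wells given free oligo at the same final concentration measure the first two, so vesicle gain equals mixture signal minus free-oligo signal. Until your cleanup is verified, add the whole loading mixture and calculate that difference.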